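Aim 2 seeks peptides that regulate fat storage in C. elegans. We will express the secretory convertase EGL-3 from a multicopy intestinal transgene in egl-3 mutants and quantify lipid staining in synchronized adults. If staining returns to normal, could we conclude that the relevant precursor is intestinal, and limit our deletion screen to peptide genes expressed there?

Review. The inference uses the origin of one reactant to locate another, though both may be discharged from cells. Where that is possible, a successful reaction need not imply a common birthplace. Abundant gut enzyme could conceivably process a neuronal precursor, and your shortlist would then exclude the gene you want.

EGL-3 can rescue from tissues in which its key substrates are undetectable, perhaps because it is secreted. This has limited support, from insulin-dependent dauer formation, while other groups see only local rescue of other phenotypes. The discrepancy is unexplained, so fat storage needs its own test.

Please add neuronal and muscle lines, each compared with non-transgenic siblings. Muscle normally lacks EGL-3, so rescue there would point to distant action. Keep neuronal peptides in the screen, and ask whether deleting each candidate abolishes intestinal rescue. Claim a normal intestinal role only if removing egl-3 specifically from the gut alters fat, with single-copy rescue as confirmation.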